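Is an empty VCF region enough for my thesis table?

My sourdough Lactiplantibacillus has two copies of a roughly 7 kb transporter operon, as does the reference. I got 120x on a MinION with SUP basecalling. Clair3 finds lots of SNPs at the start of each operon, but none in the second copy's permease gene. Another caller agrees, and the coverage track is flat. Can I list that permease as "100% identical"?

**Best answer**

Not yet. You have a long repeat with lots of variation, so reads may be landing on the wrong operon. Real SNPs then look like mixtures, which most callers can skip together. A two-way swap keeps coverage flat, and good calls upstream don't vouch for the permease.

Open both operons in IGV and look at the base counts. Are they as clean as in single-copy genes? Something like a half-and-half split, with one base matching the other operon, is your warning. Include such sites when checking variant density in 100 bp windows.

Try Medaka with the model for your basecaller. It may rescue these SNPs, though there is little evidence on how reliably.

The real test is to find the repeat ends by aligning the reference to itself, then extract and count reads running well beyond them, ideally at both ends. An assembly spanning each operon works too. If the splits disappear, compare each consensus with the reference. If they don't, consider another copy or two strains in your culture.

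Until then, your table should say "no variants called; unresolved".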